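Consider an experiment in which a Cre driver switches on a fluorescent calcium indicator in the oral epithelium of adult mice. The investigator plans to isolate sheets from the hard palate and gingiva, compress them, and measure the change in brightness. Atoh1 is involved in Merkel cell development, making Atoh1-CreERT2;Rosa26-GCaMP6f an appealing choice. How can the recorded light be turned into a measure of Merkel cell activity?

A region's fluorescence change sums contributions from all its labeled cells: ΔF = ΔF(Merkel) + ΔF(other). Reading the total as Merkel activity requires a negligible second term. With this Atoh1 cross, roughly nine tenths of the labeled area lacks the Merkel marker keratin 8, and that tissue often responds to compression, so the requirement fails. The second term must be minimized by choosing what is labeled and measured. Use VGLUT3-Cre, verify that about 90% of each analyzed population stains for keratin 8, and measure individual cells, accepting only clustered ones in gingiva.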